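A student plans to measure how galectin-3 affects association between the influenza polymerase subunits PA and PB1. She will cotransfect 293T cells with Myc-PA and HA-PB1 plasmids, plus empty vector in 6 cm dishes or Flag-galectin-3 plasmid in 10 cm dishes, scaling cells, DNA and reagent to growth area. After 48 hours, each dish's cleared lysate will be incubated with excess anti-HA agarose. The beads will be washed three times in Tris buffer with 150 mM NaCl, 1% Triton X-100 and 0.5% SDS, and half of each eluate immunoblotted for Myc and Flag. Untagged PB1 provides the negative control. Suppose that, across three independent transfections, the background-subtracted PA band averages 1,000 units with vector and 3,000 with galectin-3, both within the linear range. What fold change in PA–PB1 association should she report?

I'll follow the PA from the dish to the band. A 6 cm dish has roughly 21 cm² of growth area and a 10 cm dish roughly 56 cm². Scaling cells, DNA and reagent keeps conditions per cell alike, but gives the galectin-3 sample about 2.7 times as many cells. Clearing leaves insoluble protein behind, presumably in similar proportions. The whole lysate then meets excess beads, so capture has no ceiling to even out the bait. Loading half of each eluate preserves the difference. With no effect of galectin-3, I'd therefore expect 1,000 units to become about 2,700.

Next I wonder whether galectin-3 changes the PB1 yield per cell. PA reaches the eluate by riding on PB1, but she blots only for Myc and Flag, so the amount of bait is never measured. Untagged PB1 shows background sticking and cannot supply that denominator. After allowing for area, only about 10% remains to be explained, and an expression difference that small is entirely plausible.

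The washes could also lose PA, since 0.5% SDS is harsh. However, Triton takes up much of the SDS in mixed micelles, the PA–PB1 interface is tight, and both samples get the same washes. She is measuring wash-resistant complex, but I see no reason for that to create a threefold difference.

She should not report a threefold increase in association. Correcting for dish area gives 3 divided by 2.7, or roughly 1.1-fold per cell, which is essentially no evidence of a change. For a proper figure, she should use matching dishes or equal lysate inputs, check PA and PB1 in those inputs, and divide co-precipitated PA by HA-PB1 in each eluate. The remaining half of each eluate would serve for that HA blot.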